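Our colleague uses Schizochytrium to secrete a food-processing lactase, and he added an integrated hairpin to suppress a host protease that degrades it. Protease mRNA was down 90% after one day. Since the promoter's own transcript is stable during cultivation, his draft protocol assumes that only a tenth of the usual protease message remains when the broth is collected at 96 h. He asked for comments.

He should budget for about three times that much message. Hairpin silencing wears off during Schizochytrium cultivation, however stable the promoter looks, possibly because no RNA-dependent RNA polymerase amplifies it. Introducing that enzyme regains around 20% late in a run, which suggests a working correction of K(96) ≈ K(24) − 0.20. His knockdown becomes about 70%, leaving 30% of the transcript. This correction is indirect, so he should check whether the protocol tolerates 55–85% knockdown. If it does not, he should measure protease mRNA against the parent at collection.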